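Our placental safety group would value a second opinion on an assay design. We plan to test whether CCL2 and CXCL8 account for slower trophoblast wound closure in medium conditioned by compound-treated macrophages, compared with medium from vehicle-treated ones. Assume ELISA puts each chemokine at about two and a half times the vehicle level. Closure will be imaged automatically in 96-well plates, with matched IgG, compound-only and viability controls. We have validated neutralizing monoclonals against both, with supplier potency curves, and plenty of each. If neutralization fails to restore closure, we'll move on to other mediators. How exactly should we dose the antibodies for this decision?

What must the antibodies achieve? The hypothesis is that a rise in two chemokines slows closure. The direct test is to undo that rise. From two and a half times vehicle, that means neutralizing about 60 percent of each.

Could the reagents mislead me? The antibodies are validated and plentiful, so inadequate blockade is avoidable. Matched IgG, compound-only and viability controls address nonspecific antibody effects, carryover and cell death. Blocking both chemokines together handles redundancy.

Why not simply use a large excess? That would also remove the baseline amounts present in vehicle medium. Both chemokines can support trophoblast migration, and chemokine responses are often bell-shaped. Closure could therefore be slow with too much chemokine and slow again with almost none. A saturating dose might jump over the rescue. You would then discard the right mediators. I cannot be sure your cells behave this way, but the risk is credible and bears directly on your decision.

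Can the supplier curves identify the correct partial dose? Only roughly. They depend on the ligand concentration and cells used. I would use them with your absolute ELISA concentrations to centre a titration.

What would I run? I would use about eight twofold steps of each antibody, spanning slight neutralization to saturation, plus zero. I would centre them on the estimated 60 percent point. Crossing the two series in a grid tests each alone and both together. I would preincubate for about an hour and keep total IgG constant. I would run the same grid in vehicle-conditioned medium to see whether removing baseline chemokine slows closure.

How should you decide? Reproducible rescue at intermediate doses supports the hypothesis, even if it disappears at saturation. Move on only if no combination across the range restores closure toward the vehicle level.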